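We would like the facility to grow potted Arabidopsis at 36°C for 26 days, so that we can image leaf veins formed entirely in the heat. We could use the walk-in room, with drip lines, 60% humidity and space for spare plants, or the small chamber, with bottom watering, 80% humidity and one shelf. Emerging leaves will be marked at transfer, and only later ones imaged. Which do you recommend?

Confusing old leaves with new would be the common concern, and your marking prevents it.

Equal temperatures can conceal very unequal rates of evaporation. In hot air, a modest difference in relative humidity makes a large difference to water loss, which generous watering may not offset. The walk-in room has twice the small chamber's vapor pressure deficit, 2.4 against 1.2 kPa. Its plants are likely to stop growing, probably because their roots can't keep up, so even the spares would give you few new leaves to image.

Take the small chamber. Arabidopsis in pots needs at least 80% humidity for sustained growth above about 32°C, and with that can produce leaves for about a month at 36°C. Because this minimum rests on one laboratory's experience, we'll run a few trial pots first. We'll also log conditions on the shelf and add humidification if it dips below 80%.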